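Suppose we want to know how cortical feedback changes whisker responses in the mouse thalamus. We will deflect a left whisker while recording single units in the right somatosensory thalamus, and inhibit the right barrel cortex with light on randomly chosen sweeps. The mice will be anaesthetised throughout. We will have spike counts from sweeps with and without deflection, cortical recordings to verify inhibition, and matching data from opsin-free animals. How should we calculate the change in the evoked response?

Subtract each unit's evoked response without light from its evoked response with light, inhibiting just that one hemisphere.

To derive this, write the mean count on deflection sweeps as N = B + E, where B is background firing and E is the evoked addition. Sweeps without deflection estimate B in an equal window. Inhibition may change both terms, so each light condition needs its own background:

ΔE = (N_on − B_on) − (N_off − B_off).

A further term would enter if the measurement were a mouse's yes/no report, because reports also depend on a decision criterion. In two-port whisker detection, contralateral silencing favours "no" and ipsilateral silencing favours "yes", while bilateral silencing largely cancels the bias. Findings differ across labs, so anyone collecting such reports should check each side against light-off trials before calling either neutral.

These animals are anaesthetised and give no answers, so the equation contains no criterion. Verify cortical inhibition, use the opsin-free animals to check for effects of light alone, and report ΔE with uncertainty across animals. Proceed with the one-sided design.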